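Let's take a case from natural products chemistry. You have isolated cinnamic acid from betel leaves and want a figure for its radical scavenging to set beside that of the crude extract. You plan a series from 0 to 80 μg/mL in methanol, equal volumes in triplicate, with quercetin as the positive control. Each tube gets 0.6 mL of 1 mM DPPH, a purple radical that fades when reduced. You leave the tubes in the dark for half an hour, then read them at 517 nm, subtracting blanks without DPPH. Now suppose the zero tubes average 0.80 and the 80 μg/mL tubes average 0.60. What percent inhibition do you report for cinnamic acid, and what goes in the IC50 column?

Starting at the leaf, what travels with your compound matters. Cinnamic acid has no phenolic hydroxyl and reacts poorly with DPPH, whereas betel contains strong scavengers such as hydroxychavicol. Your absorbance drop corresponds to roughly 20 μM DPPH, which a catechol at roughly 1–2 μg/mL in the tube could consume. Check purity before crediting this small effect to cinnamic acid itself, although removing such an impurity would only reinforce the finding of weak activity.

Next comes the methanol, which could in principle fade the radical or alter its colour. However, DPPH is stable in it for half an hour in the dark, and the zero tubes contain the same volume, so it cannot explain the difference. Cinnamic acid stays dissolved at these concentrations and does not absorb at 517 nm, and your blanks remove any sample colour.

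The calculation is therefore (0.80 − 0.60)/0.80, so report 25% inhibition at 80 μg/mL for your isolate, stating whether that concentration is before or after adding DPPH. In the IC50 column, put “>80 μg/mL (not reached)”. The series never reaches 50%, so do not extrapolate a value.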